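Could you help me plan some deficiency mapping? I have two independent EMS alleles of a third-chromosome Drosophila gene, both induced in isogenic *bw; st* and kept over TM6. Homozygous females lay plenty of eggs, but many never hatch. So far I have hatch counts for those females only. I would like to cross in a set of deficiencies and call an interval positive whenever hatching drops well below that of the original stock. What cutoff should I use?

Before choosing a cutoff, establish which failures belong to your gene. Unmutagenized *bw; st* mothers can lose about half their eggs, apparently before the first mitosis ends. Against them, a real effect can disappear. Against TM6 sisters alone, it can look too large, because the balancer masks recessive background defects. The evidence for this parental defect is limited and its cause is unmapped, so measure your own stock.

1. Set up mothers carrying one copy of each allele, which complements unrelated induced mutations. Run both mutant/TM6 sisters and parental females beside them, all mated to one wild-type stock.

2. Score 300 to 400 eggs per genotype after 48 hours at 25°C, taking hatch rate as one minus the fraction unhatched. Compare the controls first. If they differ substantially, hatching alone cannot establish the partial effect you hope to map.

3. Fix short collections about 50 and 90 minutes after laying, aiming for at least 150 eggs per cross. Stain with DAPI. Through cycle 8, use cycle ≈ 1 + log2(nuclei), and judge later cycles from peripheral nuclei.

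4. Fit an ordinal logistic regression of cycle on maternal genotype and collection time. Test the three pairwise P values, smallest first, against 0.0167, 0.025 and 0.05, stopping at the first failure.

5. Find where parental embryos stall, remove embryos stalled there from every genotype, and refit. This is the step that separates the two causes. Report both fits and the fractions removed.

6. Check that the controls now agree and the mutant differs from each.

If so, map the remaining developmental difference, staging your deficiency crosses the same way. If the mutant resembles the parent, background could explain everything. A mutation acting at the same stage as the background would need outcrossing or transgenic rescue to reveal it. Do not build a cutoff by subtracting the parental failure rate.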